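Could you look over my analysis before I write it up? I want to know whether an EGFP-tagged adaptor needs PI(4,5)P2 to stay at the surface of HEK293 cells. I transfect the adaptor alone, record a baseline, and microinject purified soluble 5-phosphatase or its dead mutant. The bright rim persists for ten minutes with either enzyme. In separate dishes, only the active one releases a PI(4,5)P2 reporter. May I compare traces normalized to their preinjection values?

Normalized traces conceal any localization lost before recording begins. That matters in rapamycin recruitment experiments, where the Lyn11-FRB anchor can lower membrane binding beforehand in both active and dead groups. Your cells express only the adaptor until you inject them, so no anchor can have lowered their baseline.

Go ahead with your analysis. Divide each cell's membrane signal by its preinjection mean and compare the two enzymes across independent experiments. Since the reporter responds, matching curves indicate that the adaptor stays bound through ten minutes of PI(4,5)P2 depletion.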